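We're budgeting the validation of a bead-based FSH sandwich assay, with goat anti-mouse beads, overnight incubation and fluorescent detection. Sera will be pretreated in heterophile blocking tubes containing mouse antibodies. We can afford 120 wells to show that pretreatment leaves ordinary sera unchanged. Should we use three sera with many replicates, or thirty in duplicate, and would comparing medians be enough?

Your pretreatment contains something your beads are made to catch. Where additive and assay can interact, the error needn't be the same in every specimen, and replicating a few specimens says little about the others. If the mouse antibodies disturb your beads in only some sera, three could easily pass a faulty method.

That is only a suspicion for your assay, but it happens with Beckman Access/DxI LH, probably through its anti-mouse particles. Typical samples scarcely move, while a minority rise 2- to 40-fold and remain stable on Roche.

Choose thirty sera, treated and untreated in duplicate. That gives about a 96% chance of including an artifact affecting one serum in ten. Plot individual ratios logarithmically and count doublings and halvings, because medians can conceal them. Flag changes beyond 2.8 times your replicate CV, and recheck those pairs on a platform without anti-mouse components.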